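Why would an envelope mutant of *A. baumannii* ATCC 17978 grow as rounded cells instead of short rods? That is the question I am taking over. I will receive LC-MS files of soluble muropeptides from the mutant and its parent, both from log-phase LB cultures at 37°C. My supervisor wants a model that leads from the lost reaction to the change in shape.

Any shape model depends on my naming the right reaction. If anhydro-tetrapeptide is up and anhydro-tripeptide down, I could easily blame failed recycling by the carboxypeptidase ElsL, yet losing the transpeptidase LdtAb moves both the same way.

So I will first look in both strains' files for UDP-MurNAc-tetrapeptide, checking that UDP-MurNAc-pentapeptide is visible. ElsL loss makes the tetrapeptide precursor accumulate, while LdtAb loss alone does not. If it is abundant, I will test a model built on failed trimming. If it is absent, I will profile purified walls before explaining the shape.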